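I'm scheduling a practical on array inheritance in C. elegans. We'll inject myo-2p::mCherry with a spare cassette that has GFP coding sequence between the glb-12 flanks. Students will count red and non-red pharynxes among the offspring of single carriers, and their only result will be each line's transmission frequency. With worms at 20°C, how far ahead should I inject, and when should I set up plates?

Your cassette keeps a gene's borders without its contents, which can strip out tissue-specific regulation. The glb-12 flanks need the native introns, probably for their enhancers, so expect no useful GFP in the somatic gonad. That would force a second round of injections if anyone needed to see it. Your students will score mCherry, which has its own promoter and reveals the array whether or not GFP is made.

Use the mix unchanged. Inject about three weeks ahead, and keep lines that transmit to the F2. Four days before class, put red young adults on individual plates, and remove them the next day.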